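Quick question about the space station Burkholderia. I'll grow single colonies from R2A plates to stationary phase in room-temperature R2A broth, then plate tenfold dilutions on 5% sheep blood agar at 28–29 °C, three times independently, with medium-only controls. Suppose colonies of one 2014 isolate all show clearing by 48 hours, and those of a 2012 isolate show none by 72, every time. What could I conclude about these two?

Let's put up what else could give us clearing in only one isolate. A haemolytic contaminant could, but we start from single colonies and dilute to separate colonies again. A mixture should give us some that clear and some that don't. To explain every colony clearing, a contaminant would have to take over all three cultures while sparing the other isolate and, assuming they stay blank, the medium controls. That is unlikely with identified stocks.

Could the 2012 isolate simply be slower? We are scoring visible colonies at a temperature that suits Burkholderia, and giving it an extra day. The dilutions also let us compare similarly spaced colonies. Unless its colonies remain much smaller at 72 hours than the other's at 48, growth is a weak explanation.

So we can conclude that the two isolates differ reproducibly in haemolytic phenotype: on 5% sheep blood agar at 28–29 °C, the 2014 isolate is haemolytic by 48 hours, while the 2012 isolate shows no detectable haemolysis through 72. That describes these two isolates under these conditions. It doesn't tell us that one descended from the other, that spaceflight caused the difference, or that either is more virulent.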